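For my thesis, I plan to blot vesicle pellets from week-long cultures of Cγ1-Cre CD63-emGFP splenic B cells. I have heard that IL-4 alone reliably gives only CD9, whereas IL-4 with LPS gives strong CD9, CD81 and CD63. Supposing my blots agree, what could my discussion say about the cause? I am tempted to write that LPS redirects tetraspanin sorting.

I should attribute the difference to the stimulus and leave the mechanism open. More efficient reporter induction with LPS plus IL-4 probably explains part of the CD63 gain. Altered vesicle formation or sorting is only a possibility. IL-4-only cultures might instead release few vesicles, with CD9 appearing through a more sensitive antibody or coming from serum or debris. A volume-matched, cell-free medium blank will check the serum contribution. I will write that detection depends on stimulation, and qualify my IL-4-only pellets by CD9 above that blank, without requiring the other two.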